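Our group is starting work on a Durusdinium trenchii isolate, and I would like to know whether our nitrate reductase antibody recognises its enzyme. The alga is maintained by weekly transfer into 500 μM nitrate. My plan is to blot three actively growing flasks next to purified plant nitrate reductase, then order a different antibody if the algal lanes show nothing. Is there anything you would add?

The weekly transfer into nitrate is what catches my eye. Kept that way, Breviolum minutum SSB01 and Symbiodinium microadriaticum RSStyP-A show little or no nitrate reductase on blots, yet both give clear bands after nitrogen starvation and refeeding. Your isolate may differ, so test it before rejecting a usable antibody.

Split each of the three flasks. Maintain one half normally, and hold the other in nitrogen-free f/2 for four days. Give the starved halves 500 μM nitrate, with no ammonium, under 150 μmol photons per square metre per second. Harvest both sets together three and six hours later. Blot equal protein, including the plant enzyme and a cytochrome f loading control.

If only the refed halves show clear bands near 110 kDa, keep the antibody and adopt induction, although that outcome won't explain the weak routine signal. If the normal halves repeatedly show the band clearly, skip starvation. If neither does, the question is still open, so examine the blot, extraction, antibody and induction before placing an order.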